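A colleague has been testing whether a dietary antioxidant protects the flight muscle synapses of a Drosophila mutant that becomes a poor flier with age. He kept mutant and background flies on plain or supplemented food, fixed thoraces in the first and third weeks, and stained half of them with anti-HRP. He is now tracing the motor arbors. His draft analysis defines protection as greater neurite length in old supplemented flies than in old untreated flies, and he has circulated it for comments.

Redefine protection as keeping a larger fraction of boutons positive for Synapsin and dPak, and stain the reserved thoraces for both, together with HRP. The present definition assumes that declining junctions shrink. In mutants of this kind they commonly stay level or lengthen, and HRP goes on labeling their membrane. Longer arbors could thus accompany continued damage, while a useful supplement might leave length untouched.

Collect stacks of equal depth at one position on the same fiber. Outline boutons from HRP before viewing either marker, so that depleted ones remain in the total. Set positivity cutoffs on young background flies and hold them constant. Each fly then gets a score of 100 × positive boutons / all boutons for each protein.

Ask whether the supplement lessens the fall in those scores, using a diet-by-age interaction, and check whether background flies respond similarly. Any claim of restored function also needs a flight assay. Support for this readout comes from limited genetic work, so first confirm that the untreated mutant loses markers with age.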